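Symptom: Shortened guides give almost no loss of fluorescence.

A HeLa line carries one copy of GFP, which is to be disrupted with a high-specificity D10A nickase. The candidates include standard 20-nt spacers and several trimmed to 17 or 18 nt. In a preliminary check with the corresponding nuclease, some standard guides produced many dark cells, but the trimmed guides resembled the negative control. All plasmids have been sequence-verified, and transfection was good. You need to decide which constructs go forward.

Carry the trimmed guides forward and test them in pairs with the nickase you intend to use. Even a guide with background nuclease activity can contribute to an effective pair. The reason is unsettled: D10A needs only the HNH domain, so poor RuvC cutting may not matter, or a strong partner may compensate.

List every opposite-strand combination with outward-facing PAMs and spacing up to about 100 bp, giving each guide several partners if possible. Run three independent transfections, including a non-targeting control and each guide alone, at constant total DNA. The lone guides should cause little GFP loss and cannot be used for ranking.

Measure the transfected fraction near day 3 with a marker of another color, and the GFP-negative fraction near day 10. Subtract the control's GFP-negative fraction, then divide by the transfected fraction. Retire a guide only if all its pairs trail by more than replicate variation.

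Evidence covers few targets, and two inactive guides may still fail together. If every pair is weak, try ordinary D10A or the more truncation-tolerant, less specific Sniper-Cas9-D10A before redesigning.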